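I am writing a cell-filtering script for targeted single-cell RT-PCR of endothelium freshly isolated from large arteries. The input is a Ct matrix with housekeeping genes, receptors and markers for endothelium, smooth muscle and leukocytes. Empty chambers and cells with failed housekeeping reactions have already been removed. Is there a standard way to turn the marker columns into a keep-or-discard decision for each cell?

The tempting rule is to discard anything with a foreign marker. That is fine for Ptprc when it has no widespread background, but with Myh11 it can delete all your endothelium. A yes/no call treats a preamplified trace exactly like the abundant transcript of a muscle cell.

Give the script some real smooth muscle cells from the same tissue, and have it plot Myh11 for both populations before filtering. If only a few Cdh5-positive cells show it, ordinary exclusion will do. If nearly all show it weakly, calculate:

`cutoff = (median_Ct_candidates + median_Ct_muscle) / 2`

Check that this lands in an obvious gap. A candidate passes when Myh11 is undetected or its Ct exceeds the cutoff, while overlapping cells get an ambiguous label.

Next, test the passing cells with genes you did not filter on. In mouse aorta, expect Adgrf5 and Adgrl4, with Lgr6 and Mrgprf low or missing. Print the losses per marker, and rerun at two cycles either side of the cutoff. Avoid hard-coding a value, since none is established and the background itself is only sparsely documented.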